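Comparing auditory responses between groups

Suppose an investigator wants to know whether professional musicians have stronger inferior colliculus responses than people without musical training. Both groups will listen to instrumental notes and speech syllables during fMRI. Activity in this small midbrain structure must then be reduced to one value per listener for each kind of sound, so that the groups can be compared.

That reduction requires an outline and a voxel rule. In unilateral tinnitus, patients' larger responses can lose significance when individual outlines and per-condition voxels are replaced by a template and fixed voxels, probably chiefly through the outline. This is reason to check in musicians too.

Compare a template with outlines drawn blind to training, holding everything else constant. Then compare the two voxel rules within an unchanged outline. Examine the group estimates and their confidence intervals, and credit musicians with stronger responses only if the difference outlasts both substitutions.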